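Reverse a mutation in a bacterium, see it still grow on a particular food, and you might hastily declare the mutation unnecessary. But if that food was present in the starter culture, the growth probably comes from fresh mutants that solved the problem again and multiplied before the test.

Yeast made to cut their own chromosomes continuously with Cas9 can mislead too. Survivors are hardly more altered than after a short burst, and most no longer carry the Cas9 gene, probably because losing it saved them. In each case, the cells finally examined seem to have slipped out of the condition imposed on their ancestors.

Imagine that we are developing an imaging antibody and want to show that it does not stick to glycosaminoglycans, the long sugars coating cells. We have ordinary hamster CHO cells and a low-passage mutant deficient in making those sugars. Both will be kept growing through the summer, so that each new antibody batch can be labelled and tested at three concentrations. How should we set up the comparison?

The weak point is a living reference expected to stay the same over many generations, when a thriving minority can gradually replace it. Our equivalents of the bacterial and yeast escapees would be sugar-coated cells in the mutant flask. A sticky antibody would then bind both cultures about equally and be wrongly cleared.

Such a takeover can happen within weeks in these mutants, even from a young stock. Nobody knows how common it is, or whether the cells come from reversion, contamination or a mixed founding population, so the resemblance to the microbes is one of pattern.

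Build a cell-by-cell check into every batch test. Stain both lines for the sugar heparan sulfate and examine them by flow cytometry, requiring a positive parent and a uniformly negative mutant. If the mutant is mixed, dilute it to 0.5–1 cell per well, screen about twenty single colonies, and freeze a negative clone early. Use that clone for the comparison, and restain it whenever you test a batch.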